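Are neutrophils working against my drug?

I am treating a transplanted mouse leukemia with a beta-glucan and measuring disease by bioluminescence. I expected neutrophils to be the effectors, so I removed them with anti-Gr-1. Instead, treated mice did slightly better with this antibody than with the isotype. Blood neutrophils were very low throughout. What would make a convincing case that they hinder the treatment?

Most people would first raise the dose or verify depletion in the marrow. Neither tells you whether the antibody also hits the leukemia. Myeloid blasts often carry Gr-1, and a different lineage is no guarantee of absence. Killing blasts could outweigh the loss of helpful neutrophils, making them appear harmful.

Stain the cells you inject with your depleting clone, including Fc block, a viability dye, an isotype and normal splenocytes as a positive control. Do the same with blasts from untreated mice, separating them from host cells with a congenic or fluorescent marker.

Binding alone does not establish how much growth changes, so also compare antibody with isotype in mice receiving no glucan. Slower growth there shows an effect independent of treatment, but subtracting it will not reliably correct your result.

If the blasts are positive, use an approach that spares them, such as genetically neutropenic hosts. Validate engraftment first, and remember that lifelong deficiency can alter other immune responses. For now, your data leave the role of neutrophils open.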